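Read hastily, a severed millipede leg that springs straight proves that its joints are elastic, since the body can no longer pump fluid into it. But the narrow basal segment probably holds fluid in, and without that segment extension becomes very slow. Cutting off the supply needn't abolish the pressure.

My other reading concerns Pichia yeast, engineered to secrete a protein when given methanol. A strong producer can stain just as darkly on a membrane without methanol, probably because a trickle of expression builds up and saturates the detection. In each case a condition labelled "off" apparently leaves enough to give a convincing signal.

Now for my own job.

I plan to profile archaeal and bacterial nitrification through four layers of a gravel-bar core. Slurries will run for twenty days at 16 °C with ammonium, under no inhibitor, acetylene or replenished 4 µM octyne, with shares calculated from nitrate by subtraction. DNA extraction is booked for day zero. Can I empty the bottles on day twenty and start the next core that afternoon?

My subtraction also has an unmeasured "off", and whatever persists there will be attributed to the wrong source. Adding octyne is like severing the leg or withholding methanol, and bacterial nitrate is the movement or stain that comes anyway. I would overstate the archaea, and if inhibition is weaker near the surface, I would describe a depth trend that isn't ecological.

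Bacteria in sediment can remain substantially active despite fresh octyne, though the reason is untested. I can't cut them away like a leg segment, so I need evidence from the slurry I was about to discard. I'll reserve day twenty for sampling every bottle for bacterial and archaeal amoA qPCR, and include no-ammonium bottles from the outset. If bacterial copies and nitrate both climb under octyne, I'll fit all treatments together, layer by layer, to estimate the surviving activity before calculating shares.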